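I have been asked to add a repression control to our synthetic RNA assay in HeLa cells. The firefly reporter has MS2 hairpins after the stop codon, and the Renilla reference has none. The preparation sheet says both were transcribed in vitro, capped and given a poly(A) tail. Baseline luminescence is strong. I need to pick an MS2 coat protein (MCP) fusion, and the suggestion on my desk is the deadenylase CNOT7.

Would reasoning from the enzyme's substrate mislead me? It can with circular reporters, where the absence of ends tempts people to discard CNOT7 and DCP1A although both repress strongly when tethered. My reporter is capped and tailed, so it is an ordinary linear mRNA and that dilemma never arises. A tethered deadenylase is a standard choice.

I will use CNOT7-MCP and divide its firefly/Renilla ratio by the ratio with Flag-MCP. As usual, I will check that Renilla stays steady and that repression requires the hairpins.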